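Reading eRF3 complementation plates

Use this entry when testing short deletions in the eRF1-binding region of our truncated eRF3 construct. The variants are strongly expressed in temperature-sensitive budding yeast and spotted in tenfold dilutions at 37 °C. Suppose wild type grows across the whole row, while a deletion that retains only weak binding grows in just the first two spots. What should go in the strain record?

Most people would enter "severely defective", but weak binders can perform better once resident eRF3 is removed. This rests on little evidence and varies between labs, so check before recording it.

1. Move the plasmid into a host with chromosomal eRF3 under tet-OFF control, using selective plates with 7.5 μg/ml doxycycline. Heating alone may leave protein that competes for eRF1.
2. Blot for resident eRF3 under assay conditions, because the host counts as a null only when that protein is gone.
3. Spot both hosts at 37 °C, so that temperature cannot explain a difference. Include wild type, empty vector and a partly defective normal binder to show whether any improvement is specific.
4. Plate the depleted host at 30 °C too, because the variant itself may be heat-sensitive.
5. For any self-assembling construct, include the good growers, because resident protein can disguise their faults.
6. Record heat sensitivity if only cooling restores growth. Otherwise, enter the depleted host's score if the hosts differ, or the original score if they agree.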